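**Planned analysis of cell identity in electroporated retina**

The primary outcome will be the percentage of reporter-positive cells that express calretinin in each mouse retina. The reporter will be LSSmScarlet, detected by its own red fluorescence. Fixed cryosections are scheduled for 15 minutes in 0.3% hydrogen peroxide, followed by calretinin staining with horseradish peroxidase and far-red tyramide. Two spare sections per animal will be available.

The natural first choice is to count red cells in the finished slides. However, this peroxide exposure eliminates fluorescence from purified LSSmScarlet in buffer. Fixed retina may respond differently, but appreciable loss would bias scoring towards the brightest cells.

We will therefore image spare sections before and after either peroxide or buffer, washing and using fixed settings. We will compare cell counts and background-subtracted after/before intensity ratios. If these agree, we will retain the block, subject to one full-protocol confirmation. Otherwise we will first try peroxide-free immunofluorescence, with reporter imaging before blocking as the fallback.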